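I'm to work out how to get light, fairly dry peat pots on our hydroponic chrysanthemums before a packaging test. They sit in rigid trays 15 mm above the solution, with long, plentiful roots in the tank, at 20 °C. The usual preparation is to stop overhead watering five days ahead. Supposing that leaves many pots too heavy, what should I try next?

Waiting longer only helps if the input has really stopped, and these pots would still be tethered to a reservoir. Parallel wet threads stick to one another, and liquid rises in the fine passages between them, replacing what evaporates above.

The roots could be doing exactly that. I might blame retentive peat and spend another week on drying, while the tank kept refilling it. In this crop, even three roots joined across a 1–2 cm gap can sustain over 70% water by volume. Pots lacking a connection can dry meanwhile, so a mixed batch would make sense.

I'll first inspect the undersides where they sit, as lifting a tray could bundle roots that were apart. I'll mark which have continuous wet bundles, separate roots, or no roots in solution. Then I'll gently separate the bundles beneath a few pots, keep those roots apart, and leave similar pots alone. After several days I'll oven-dry both sets and compare 100 × grams lost / pot volume in cubic centimetres. If wicking is responsible, the separated set should be drier. In that case I'll make parting the roots part of the preparation, on the day watering stops.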